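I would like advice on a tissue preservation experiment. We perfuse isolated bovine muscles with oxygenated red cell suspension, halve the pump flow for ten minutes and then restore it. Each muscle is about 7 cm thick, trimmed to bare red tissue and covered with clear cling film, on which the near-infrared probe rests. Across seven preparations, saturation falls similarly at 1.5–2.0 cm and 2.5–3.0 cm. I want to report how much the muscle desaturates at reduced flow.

Most people would begin by checking that the two separations agree and then reporting the average fall from one of them. For your preparations, that is the right approach.

It becomes unreliable on an intact limb, where millimeters of subcutaneous fat lie within the reach of both pairs. That fat can blunt the two responses alike, and one then has to relate each fall to adipose thickness. You have trimmed the surface to bare muscle, so the layer responsible is gone. Cling film is far too thin to replace it, and a uniform loss of light at the surface has little effect on the slope of log amplitude against distance.

1. Align each recording with the pump log, and remove any periods of lost probe contact or fluid pooling under the film.
2. Obtain total hemoglobin for each pair by adding the oxygenated and deoxygenated signals, HbT = HbO + HbR. Both include myoglobin. Saturation is then SmO2 = 100 × HbO/HbT.
3. Take the mean over the last minute of full flow and subtract the mean over the last minute of reduced flow. If the trace is still descending, label the result as the fall at ten minutes.
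4. Check that saturation returns toward baseline once flow resumes, which helps distinguish the flow response from drift or deterioration.
5. Summarize the paired differences between separations with a mean and confidence interval.
6. Present the seven falls from the longer pair, with their mean and confidence interval, and supply the shorter pair as supporting data.

You can report the result as local muscle desaturation under halved flow. Mention the trimming and the film in your methods, and proceed without any adjustment for overlying tissue.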